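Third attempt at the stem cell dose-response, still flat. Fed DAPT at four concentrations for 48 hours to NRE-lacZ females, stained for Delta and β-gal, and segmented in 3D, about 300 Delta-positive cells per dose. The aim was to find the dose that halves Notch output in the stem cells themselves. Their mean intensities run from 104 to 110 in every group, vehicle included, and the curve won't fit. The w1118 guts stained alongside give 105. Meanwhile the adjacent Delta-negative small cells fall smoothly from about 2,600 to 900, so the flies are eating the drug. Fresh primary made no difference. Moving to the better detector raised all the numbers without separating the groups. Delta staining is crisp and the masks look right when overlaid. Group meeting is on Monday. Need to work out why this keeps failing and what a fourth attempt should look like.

The curve is flat because NRE-lacZ has no detectable signal in the stem cells to begin with. They read 104 to 110, vehicle included, and w1118 with no reporter reads 105, so I have been fitting background. Stem cells do have low Notch activity, which this reporter misses and E(spl)mβ-lacZ detects. The fall in the neighbouring enteroblasts shows that the drug, reporter and stain all work, which is why new antibody and a better detector changed nothing.

For attempt four I'll request E(spl)mβ-lacZ now. I'll pilot vehicle and top dose beside w1118, with eroded masks to exclude enteroblast signal, checking that stem cells without a bright neighbour also read above background. Notch RNAi should remove that signal and define the floor (esg-Gal4 with Gal80ts, up to a week at 29°C, with matched controls). If the line is slow to arrive, I'd pilot HCR for E(spl)mβ and E(spl)m3, with Delta probes for identity.

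The signal is weak and may not be linear, so only a clear drop with DAPT would justify another series. I'd then use vehicle and six to eight twofold steps, with matched solvent, about ten guts per dose and three independent feeds. Because β-gal is stable, the result is the dose that halves reporter protein at 48 hours, which may understate the inhibition.

The enteroblast curve already in my images can centre that series, though the stem cell dose may differ. Before Monday I will do the following:

- I'll subtract the matching w1118 background from the adjacent Delta-negative small cells, selecting them by size and position so that dim cells aren't lost at high doses.
- I'll average per gut and plot against dose. With a background of 105, the signal falls to about 32% of vehicle, and half output is a raw value near 1,350, inside my tested range.
- I'll interpolate that dose and bootstrap over guts for an interval, since four concentrations may not define both plateaus.

On Monday I'll report that DAPT lowers Notch output dose-dependently in presumptive enteroblasts, while stem cell output is below this reporter's detection limit, so I am switching to E(spl)mβ-lacZ.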